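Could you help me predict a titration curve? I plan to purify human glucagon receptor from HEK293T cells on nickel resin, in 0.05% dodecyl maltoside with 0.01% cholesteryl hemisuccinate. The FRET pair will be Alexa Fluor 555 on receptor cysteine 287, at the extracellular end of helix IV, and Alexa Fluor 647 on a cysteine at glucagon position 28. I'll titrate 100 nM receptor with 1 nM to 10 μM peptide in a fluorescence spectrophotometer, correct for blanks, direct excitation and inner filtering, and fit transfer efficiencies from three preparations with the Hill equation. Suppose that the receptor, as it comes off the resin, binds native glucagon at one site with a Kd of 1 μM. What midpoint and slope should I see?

Your Kd describes native glucagon and unlabelled receptor, whereas the titration measures binding with a bulky dye on each partner. To move the midpoint substantially, a dye would need to remove an important contact or crowd the binding site. These positions make that unlikely. Glucagon inserts its N-terminus deep into the transmembrane pocket, while residue 28 lies near the opposite end, where modification is generally tolerated and a linker can reach solvent. Cysteine 287 sits at the rim of the bundle, outside that deep pocket. A modest affinity change is possible, but 1 μM remains the sensible prediction.

You should therefore see a midpoint near 1 μM and a Hill slope near 1. Receptor depletion of the peptide is minor: at half saturation, 50 nM is bound and 1 μM is free, putting the midpoint at about 1.05 μM total peptide. A single class of independent sites gives no cooperativity.

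On a logarithmic concentration axis, the corrected transfer efficiency should rise as a sigmoid, reaching roughly 1% of its maximum at 10 nM, 8% at 100 nM, 49% at 1 μM, 74% at 3 μM and 91% at 10 μM. The plateau height depends on the dye separation and the fraction of labelled receptor able to bind. Since your last point falls a little short of saturation, let that plateau float in the fit.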